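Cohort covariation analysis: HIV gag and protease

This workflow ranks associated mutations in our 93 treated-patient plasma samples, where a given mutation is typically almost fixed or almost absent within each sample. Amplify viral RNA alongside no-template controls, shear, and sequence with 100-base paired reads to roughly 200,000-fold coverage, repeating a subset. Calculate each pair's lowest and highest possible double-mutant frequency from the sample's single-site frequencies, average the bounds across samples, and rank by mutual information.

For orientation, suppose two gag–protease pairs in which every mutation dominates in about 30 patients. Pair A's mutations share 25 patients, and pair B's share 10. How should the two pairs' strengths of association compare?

Short reads rarely cover both sites, so could the inferred double-mutant frequencies mislead? Within a sample, the bounds are max(0, p + q − 1) and min(p, q), which separate widely only when both mutations have intermediate frequencies. Here they are nearly fixed or absent: two mutations at 98% must coexist on 96–98% of genomes. Direct linkage would add little.

Independence predicts 30 × 30 / 93, or about 9.7, shared patients. Pair B's 10 matches that, while pair A's 25 far exceeds it. Pair A should rank well above pair B, with roughly 0.4 bits of mutual information against essentially zero.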